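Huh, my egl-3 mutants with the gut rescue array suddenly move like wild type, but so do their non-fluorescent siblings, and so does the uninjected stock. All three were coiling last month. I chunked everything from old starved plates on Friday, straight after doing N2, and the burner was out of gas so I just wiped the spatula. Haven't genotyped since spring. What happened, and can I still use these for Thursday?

You most likely carried N2 over on the spatula. Wiping leaves eggs and larvae behind, and all three stocks changing together rules out rescue by the array. Don't use these plates for Thursday as they stand.

1. Go back to the old starved plates and pick worms with a sterile pick, away from the cut, since the spatula touched those too. Starved larvae or dauers should reach adulthood in two to three days at 20°C.
2. Single 10 to 20 animals per strain, including any coilers on the new plates. Choose fluorescent ones for the rescue line, ideally L4 or younger so they haven't mated.
3. Let them lay, then genotype the mothers alongside N2 and a known mutant, by PCR for a deletion or sequencing for a point mutation. Include a few normal movers from the suspect plates to confirm the diagnosis.
4. Keep homozygous lines whose non-fluorescent progeny coil. Thaw frozen stocks today as a backup.

Thursday could work as a pilot if you recover enough animals and genotype each after scoring. For real data, wait two or three well-fed generations, because starvation can affect behaviour. Until the gas is back, chunk with a fresh sterile pipette tip or toothpick for each strain.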